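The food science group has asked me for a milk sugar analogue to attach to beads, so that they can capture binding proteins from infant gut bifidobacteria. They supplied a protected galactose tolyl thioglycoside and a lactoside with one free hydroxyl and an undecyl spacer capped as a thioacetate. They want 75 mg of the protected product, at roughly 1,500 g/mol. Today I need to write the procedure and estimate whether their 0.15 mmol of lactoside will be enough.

Whether it is enough depends mostly on when the lactoside enters the flask. Its thioacetate looks safely remote, but a long spacer hides nothing from a dissolved promoter. If I add NIS/TfOH or p-toluenesulfenyl chloride (p-TolSCl)/AgOTf to both sugars together, I could spend their whole supply for a trace of product. Preactivating the donor uses up the sulfur-seeking reagent beforehand and makes something like 70% realistic.

I calculate the acceptor as mass ÷ (molecular weight × fractional yield). Taking a conservative half, 75 ÷ (1,500 × 0.5) comes to 0.10 mmol, paired with 0.11 mmol of donor. That leaves room for a 0.02 mmol rehearsal, whose isolated yield will set the final scale. I want that check because reaction at the thioester is a likely explanation rather than an established one, and this spacer may behave differently.

My bench instructions count the donor as one equivalent:

1. Make a 0.1 M solution of just the donor in dry dichloromethane. Give it 30 minutes of stirring with activated 4 Å sieves, and cool it to −78 °C.
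2. Deliver 3 equivalents of AgOTf in 1:1 ether/dichloromethane directly into the liquid, and allow five minutes.
3. Measure in 1.0 equivalent of p-TolSCl with a microsyringe. Anything beyond that would be waiting for the thioacetate.
4. Look for loss of color within seconds and loss of donor on TLC by about ten minutes. Failing either, withhold the lactoside and examine reagent quality.
5. After activation is complete, let 0.9 equivalent of lactoside in dichloromethane run slowly down the chilled glass.
6. Take an hour to reach −20 °C. When no lactoside remains, quench with diisopropylethylamine and pass the mixture through Celite.

Before reporting a yield, I will confirm the molecular ion and find the thioacetate at about 2.3 ppm in the proton spectrum and 195 ppm in the carbon spectrum, because side reactions also consume acceptor. Should the activated donor prove too short-lived, I will propose an imidate donor or adding the thioacetate after coupling.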